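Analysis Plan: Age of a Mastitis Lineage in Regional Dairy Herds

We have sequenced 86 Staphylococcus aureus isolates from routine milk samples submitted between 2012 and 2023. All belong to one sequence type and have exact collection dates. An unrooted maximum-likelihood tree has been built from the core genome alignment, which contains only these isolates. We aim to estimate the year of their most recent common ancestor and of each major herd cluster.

A quick analysis with TreeTime, or rtt and node.dating, risks starting the lineage on the wrong branch. Their root-to-tip regression disregards relatedness among isolates, and an incorrect root imposes durations at odds with the observed substitutions. Roughly three in ten such fits may fail diagnostics despite a valid strict clock, whereas correctly or jointly rooted fits seldom do. Support for this is limited to simple simulations and concerns model fit, not date error, so we will assess our own tree directly.

**Exploration.** Regression will serve only to display temporal signal. We will not cite R² as support for the root or clock.

**Primary analysis.** Root and dates will be estimated together in BactDating. After scaling branches to substitutions, we will run `bactdate(tree, dates, model="poisson", updateRoot=TRUE)`. Any TreeTime output needed by collaborators will hold this root fixed and be labelled as an unvalidated workaround.

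**Predictive check.** Using DiagnoDating, we will simulate substitutions along the dated tree and compare four statistics with their observed values: branch length mean, variance and maximum, and the fraction of total length on internal branches. A p-value below 0.05 after false discovery rate adjustment will count as failure.

**Residual check.** On each posterior tree, a branch carrying l substitutions will receive a uniform draw u between F(l−1) and F(l), with F the Poisson cumulative distribution of mean rate × duration. We will test qnorm(u) against N(0,1) by Anderson-Darling and report the median p-value. Because point estimates yield underdispersed residuals, any such tree will first be converted to an approximate posterior: we will multiply durations by the rate and run BactDating briefly with a continuous strict clock and fixed clock and coalescent rates.

**Contingencies.** Any failing regression-rooted fit will first have its root compared with the joint estimate. If the joint fit also fails, we will review extreme branches and investigate recombination, rate variation, herd structure and insufficient temporal signal. A pass will not be presented as proof of the dates.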